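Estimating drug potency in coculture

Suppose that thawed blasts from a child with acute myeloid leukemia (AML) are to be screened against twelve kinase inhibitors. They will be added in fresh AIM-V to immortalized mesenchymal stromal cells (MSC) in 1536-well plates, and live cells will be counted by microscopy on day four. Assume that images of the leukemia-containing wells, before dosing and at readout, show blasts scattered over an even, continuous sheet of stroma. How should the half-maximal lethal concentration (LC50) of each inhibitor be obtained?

The LC50 values should be obtained in the ordinary way, from this plate.

There is a circumstance in which that would be unwise. Thawed leukemia cells added in fresh serum-free medium sometimes make an MSC monolayer detach. In strong cases, holes open within a day and the cells end up in dense mixed clumps, even though wells containing only stroma remain intact. Potency estimates from such cocultures should be distrusted. For an AML sample that behaves this way, the screen is repeated with one third MSC-conditioned medium alongside fresh.

Here, however, the stroma is continuous in the very wells that contain leukemia cells, both before dosing and at the end. The layer has held, as it does in most screens, and the analysis proceeds as follows.

1. Segment the images and classify the cells as leukemic or stromal, and as live or dead. Compare a few classified images with the originals to confirm that the assignments are sensible.

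2. Average the live leukemia counts in the vehicle-treated cocultures. This value represents 100% survival for the sample.

3. Express each treated well as a percentage of that value: survival = 100 × live leukemia count in the treated well ÷ mean live leukemia count in vehicle wells.

4. Plot survival against the logarithm of concentration for each inhibitor, keeping the replicates visible, and fit a sigmoidal curve.

5. Read off the concentration at which fitted survival is 50%. If the curve never falls that far, report the LC50 as greater than the highest concentration tested.

6. Review the fit and the agreement between replicates, as for any dose-response experiment, and report each estimate with its uncertainty.

Nothing in this case calls for a change of medium or for thawing another vial. Accept the plate and compare the twelve inhibitors using the fitted values.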